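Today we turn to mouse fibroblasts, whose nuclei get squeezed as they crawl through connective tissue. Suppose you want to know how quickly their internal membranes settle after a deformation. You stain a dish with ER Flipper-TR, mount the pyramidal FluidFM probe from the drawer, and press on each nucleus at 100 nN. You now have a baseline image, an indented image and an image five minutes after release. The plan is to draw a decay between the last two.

That curve assumes the signal starts falling when the probe leaves. With a pyramid, expect envelope and ER lifetimes to go higher still. Withdrawal seems to deliver a second stress, and your three images would miss it. Slow recovery could keep a signal high, but it could not raise it. Membrane may drag on the tip, though that is untested, and antifouling coating does not prevent the rise.

So your biggest decision is the probe. Use a sharpened cylinder, say with a 1 µm aperture and a 50° bevel. Lifetime then holds level or slips a little on withdrawal. A cylinder puts more tension at the contact site and less into the ER, and it can uncover effects of actin drugs that a pyramid hides. If you must keep the pyramid, run a cylinder of similar stiffness beside it.

Next, step through forces, approaching at 1 µm/s. Cylinders puncture around 10–50 nN, sometimes with a dip in envelope lifetime. Pyramids puncture around 50–100 nN, possibly with no dip. Count 150 nN as penetrating.

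Fix the hold time and retraction speed. Using frames of 18–40 seconds, image before contact, all through the hold, immediately after withdrawal and about five minutes on.

Treat the envelope, ER and contact site separately, because during indentation the envelope looks alike under both probes. Fit a two-exponential reconvolution, fix the short component within each image, and keep the long one.

Now subtract twice for each cell and region. Indented minus baseline gives loading. First after retraction minus last in contact gives withdrawal. If that is positive, never fit it as passive relaxation. Ask whether it exceeds drift in untouched cells and creep in cells held down for the same total time.

Finally, remember that the dye reports lipid packing, which does not prove a mechanical cause. These expectations rest on thin evidence from human cells, so pilot the direction, size and duration in your fibroblasts.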